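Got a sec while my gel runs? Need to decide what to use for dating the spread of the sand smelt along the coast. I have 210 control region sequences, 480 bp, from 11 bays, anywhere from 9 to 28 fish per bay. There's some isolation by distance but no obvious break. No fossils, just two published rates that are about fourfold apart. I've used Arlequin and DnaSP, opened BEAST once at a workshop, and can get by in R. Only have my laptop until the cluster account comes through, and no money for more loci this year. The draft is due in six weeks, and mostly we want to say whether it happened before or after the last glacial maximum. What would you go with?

I'd use Arlequin's spatial expansion fit, checked with one Bayesian skyline in BEAST. Both will run on your laptop, and the rate will matter more than the method.

Start with Fu's Fs and mismatch distributions, using 1,000 bootstraps. Fit bays with about 20 or more fish separately, and pool smaller ones with undifferentiated neighbours. Check the per-bay and pooled plots before trusting tau, because the model can pass while fitting only one of two nonzero peaks. If two recur, date each provisionally from its mode, since they could reflect either successive expansions or mixed lineages.

Convert with t = tau/(2 × 480 × rate), using the per-site, per-lineage rate, so halve any published divergence rate. Do this for each rate separately. If both intervals fall on the same side of the glacial maximum, roughly 19,000 to 26,000 years ago, you have your answer.

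For the skyline, take about eight random fish per bay to limit uneven sampling. Use HKY plus gamma, a strict clock fixed at one rate, five groups and two runs of 50 million steps, aiming for ESS above 200 in Tracer. Just rescale the time axis for the other rate. Structure can mimic a recent decline, so don't interpret a final dip. If it won't converge within a week, Arlequin alone will carry the draft.

If the dates straddle the maximum, say so and report the rate needed for a postglacial spread. Rates calibrated on old splits tend to overestimate recent ages, so a postglacial result under both rates is more convincing than a slightly preglacial one.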